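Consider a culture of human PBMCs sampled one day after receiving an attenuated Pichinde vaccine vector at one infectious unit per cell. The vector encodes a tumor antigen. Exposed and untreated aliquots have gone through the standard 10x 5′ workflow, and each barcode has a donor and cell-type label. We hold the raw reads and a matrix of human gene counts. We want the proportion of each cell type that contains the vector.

A count arises when an RNA is primed, barcoded, sequenced and matched to an annotated gene. Pichinde RNA lacks poly(A), suggesting failure at priming. Yet oligo-dT does capture it, possibly internally, so custom primers are unnecessary. The step that fails is matching.

Therefore, annotate the NP, GP, L, Z and antigen coding sequences in the reference and realign. For each donor and type, the proportion equals cells with any vector count divided by all cells. Expect about a third for monocytes, checking untreated cells and exposed empty droplets for background. This measures detectable RNA, with unknown sensitivity.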